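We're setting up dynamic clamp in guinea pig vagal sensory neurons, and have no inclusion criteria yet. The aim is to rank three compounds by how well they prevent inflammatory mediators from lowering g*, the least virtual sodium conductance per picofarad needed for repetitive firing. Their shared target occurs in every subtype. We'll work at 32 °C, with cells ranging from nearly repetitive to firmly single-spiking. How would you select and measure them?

That spread in initial excitability matters most. To rank inhibitors you must divide the control response into distinguishable fractions, and anything that begins almost fully switched on offers very little response to divide.

Your nearly repetitive cells may look the most promising, but they should have a low g*, which cannot go below zero. All three compounds could then appear equal. Dorsal root ganglia give the precedent: the small, excitable neurons shift by 10–30%, while medium–large ones shift by 45–65%. I wouldn't assume that diameter sorts vagal cells in the same way, or that a high baseline guarantees a response.

Begin with mediators plus vehicle, noting size and baseline, and run some cells without mediators to measure drift. Look for a class that fires transiently, converts before the clamp becomes unstable, and shows a large fall. Fix your criteria on that class.

For each measurement, hold at −65 mV and raise conductance until a two-second step, at the rheobase for that condition, evokes more than three spikes. Keep zeros and work with the absolute fall, Δ. Each group needs about 16 × (SD/(fΔ))² cells, where f is the difference in fractional block that you want to resolve.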